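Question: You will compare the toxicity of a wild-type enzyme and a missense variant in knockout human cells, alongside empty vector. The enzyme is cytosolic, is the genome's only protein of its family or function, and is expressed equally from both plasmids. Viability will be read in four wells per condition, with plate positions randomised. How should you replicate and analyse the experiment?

Model answer: Edge effects are a common concern, but randomised positions keep them from systematically favouring a construct. Adding a protein back to cells that lack it raises a further question, which is whether something else still performs its task. A redundant paralog can make added wild type toxic, probably through excess total activity, and so disguise a harmful variant. That would call for knockdown arms and a two-factor analysis.

Such masking requires a paralog, and this genome encodes none. The ordinary three conditions are therefore sufficient. Repeat the transfection on at least three separate days, average the four wells within each, and divide by that day's empty-vector value. Compare variant with wild type, paired by day, and report the difference with its confidence interval.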